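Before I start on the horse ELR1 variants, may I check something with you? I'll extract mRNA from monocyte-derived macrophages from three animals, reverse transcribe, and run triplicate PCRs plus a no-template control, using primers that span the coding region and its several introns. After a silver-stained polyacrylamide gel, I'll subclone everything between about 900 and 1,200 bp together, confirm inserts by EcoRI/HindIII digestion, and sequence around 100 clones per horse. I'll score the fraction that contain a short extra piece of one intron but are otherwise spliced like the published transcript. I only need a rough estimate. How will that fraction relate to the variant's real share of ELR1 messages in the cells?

The first thing I notice is that the variant is longer, and both PCR and cloning tend to favour shorter products. For that to matter, though, the efficiencies would have to differ appreciably. You're adding a short stretch to an amplicon of about a kilobase, with the same primers in the same tube, so with adequate extension time and moderate cycling the skew should be small. Cloning the whole 900 to 1,200 bp region together also avoids choosing between bands, as long as both predicted sizes fall within it. And since you score only clones with the other introns removed, genomic DNA won't be mistaken for the variant.

That leaves ordinary sampling error. If you find 20 variants among 100 clones, the 95% interval is roughly 13 to 29%, while pooling three similar horses would narrow it to about five points either side.

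So your fraction should approximate the variant's steady-state share of the ELR1 messages those primers amplify, well enough for your purpose. Go ahead, and report each horse's counts with an interval.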